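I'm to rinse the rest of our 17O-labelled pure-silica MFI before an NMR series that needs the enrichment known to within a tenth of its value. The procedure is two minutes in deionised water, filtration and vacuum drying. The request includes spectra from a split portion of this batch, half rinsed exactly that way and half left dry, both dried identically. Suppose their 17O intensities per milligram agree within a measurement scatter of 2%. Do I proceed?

The usual danger is that pure-silica MFI exchanges framework oxygen with room-temperature water, so I would expect ordinary water to remove label without diffraction showing it. A short rinse isn't automatically safe.

Here, though, the comparison measures 17O itself, on this batch, after this exact procedure, against a dry control. With that agreement, any loss is smaller than the precision I need. It wouldn't vouch for an overnight soak, but nobody is asking for one. I'll rinse the remainder as written and start the series.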